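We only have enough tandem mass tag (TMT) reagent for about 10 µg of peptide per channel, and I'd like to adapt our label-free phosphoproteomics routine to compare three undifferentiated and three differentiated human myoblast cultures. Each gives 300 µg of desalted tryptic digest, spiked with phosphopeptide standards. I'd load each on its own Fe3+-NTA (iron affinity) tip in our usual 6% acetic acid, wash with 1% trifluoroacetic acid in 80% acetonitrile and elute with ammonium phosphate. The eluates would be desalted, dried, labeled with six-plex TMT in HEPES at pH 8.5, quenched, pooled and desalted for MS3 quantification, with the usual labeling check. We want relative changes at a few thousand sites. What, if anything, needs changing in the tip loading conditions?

My routine was built to deliver phosphopeptides straight to the instrument, so I need to see whether putting a labeling step after it asks anything new of the tips. Enrichment still comes first, which means they see the same kind of unlabeled, desalted tryptic peptides as before. Any effect of TMT on binding is irrelevant.

Is 6% acetic acid selective enough? It is about 1 M, giving a pH near 2.4, where most side-chain carboxyls are protonated and phosphate groups remain charged. Some acidic or hydrophobic peptides will still stick, and they now matter more because they consume scarce reagent. But what reaches the label is whatever survives the wash, and 1% trifluoroacetic acid in 80% acetonitrile is both more acidic and strongly organic. It already attacks both kinds of unwanted binding, so harsher loading would probably gain little and could cost me weakly bound phosphopeptides.

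Next I need the mass to fit. If phosphopeptides make up roughly 1–2% of the digest, 300 µg gives at most 3–6 µg before losses. Even at 70% purity, that is about 4–9 µg in total, within my allowance. This is an estimate, but a substantial overload would show up in the labeling check I already plan. Pooling six channels should also leave enough material for a few thousand sites by MS3.

Could anything carry over and spoil the labeling? Ammonium would compete for the reagent, and residual acid would lower the pH. Desalting removes the ammonium phosphate and drying removes most of the volatile acid before the HEPES goes in. Neither problem depends on the loading solvent, and the same check covers both.

Six separate tips mean that recovery differences enter the ratios, since pooling comes afterward. That was also true of the label-free routine, and the standards go in before enrichment, so they will report tip-to-tip variation. Differentiation will change the peptide mixture, but equal inputs from the same cell type give me no reason to expect a gross change in the burden on the resin. Consistent sequence preferences cancel when I compare each site with itself.

I'll keep loading in 6% acetic acid and run the workflow as planned.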